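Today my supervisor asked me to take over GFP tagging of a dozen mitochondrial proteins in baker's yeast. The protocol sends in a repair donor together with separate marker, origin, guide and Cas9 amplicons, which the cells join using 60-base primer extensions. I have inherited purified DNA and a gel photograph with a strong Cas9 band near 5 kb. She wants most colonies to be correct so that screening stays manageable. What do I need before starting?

My instinct is to worry about mutations in Cas9, but getting the cassette into the plasmid could matter more. If its ends are incomplete, the photograph would look the same, and I could spend weeks picking colonies that merely circularized the marker and origin.

So my first purchase is a pair of short primers, about 20 bases each, for the outer edges of every piece. The long ones would regenerate the extensions and reassure me falsely. I will amplify dilutions of the inherited DNA beside a water control and a known complete plasmid.

If only the plasmid gives a band, I will remake that piece from its starting template, trying PrimeSTAR GXL despite its higher error rate, and repeat the check. If the plasmid fails too, I cannot interpret the test. Pieces that pass can stay, since there is too little evidence to condemn an enzyme generally.

Then I will transform about 50 fmol per piece with 500–1000 ng of donor and score the edited fraction. Passing does not mean every molecule is whole, so I will examine all plasmid junctions in untagged colonies.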